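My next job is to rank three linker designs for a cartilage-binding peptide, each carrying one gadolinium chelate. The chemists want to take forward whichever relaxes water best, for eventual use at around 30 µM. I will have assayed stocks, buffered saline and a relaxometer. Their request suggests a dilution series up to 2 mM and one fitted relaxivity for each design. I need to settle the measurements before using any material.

Those slopes would mostly reflect the strongest samples. A peptide with one chelate can double its r1 between tens of micromolar and 2 mM, and if our designs vary unequally, I could pick the wrong linker.

I will measure triplicates at 0.03, 0.2 and 2 mM Gd and calculate each r1 as [1/T1(sample) − 1/T1(buffer)]/c, in seconds and mM. Replicate blanks and parallel Gd-DOTA dilutions will help expose false trends. Constant values earn one slope. Otherwise I will list r1 by concentration and rank the linkers at 30 µM.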